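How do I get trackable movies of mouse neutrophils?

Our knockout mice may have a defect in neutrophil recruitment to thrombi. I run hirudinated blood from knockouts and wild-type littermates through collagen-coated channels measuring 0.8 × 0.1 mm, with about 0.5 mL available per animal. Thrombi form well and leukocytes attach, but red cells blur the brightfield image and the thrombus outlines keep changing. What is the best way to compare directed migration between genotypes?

Most people would first flush with buffer to clear the view and hold the outlines still. With human blood, however, flushing or stopping flow slows healthy neutrophils and abolishes their upstream preference, probably because growing thrombi supply the attractant. Both your genotypes could end up looking defective.

Instead, film by fluorescence with whole blood still running. Coat with 0.2 mg/mL fibrillar collagen, label the blood with 1 µM DiOC6 and 2 µg/mL Hoechst, and use it within three hours. At 100 s⁻¹, Q = γwh²/6 gives 8 µL/min for your width and height. Ten minutes of growth and twenty of recording require 240 µL plus dead volume.

Segment the thrombi repeatedly as they enlarge. Exclude rolling cells, then measure speed, step angles to the flow and distance to the nearest thrombus edge. Compare each animal's distances with equally many randomly placed tracks of matching length and speed.

Mouse cells may behave differently, so first confirm upstream crawling in wild types, and test washout in a separate run.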